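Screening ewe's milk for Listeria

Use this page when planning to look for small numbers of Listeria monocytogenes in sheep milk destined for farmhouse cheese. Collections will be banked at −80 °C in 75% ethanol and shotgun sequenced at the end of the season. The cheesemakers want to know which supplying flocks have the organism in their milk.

Compare extraction with and without host DNA depletion before processing the bank. Going straight to total DNA risks hiding Listeria under sheep sequence, and ethanol does not automatically close off the alternative. Brucella abortus in similarly banked cow's milk is detectable after HostZERO at a few tens of cells per mL. Whether Listeria in ewe's milk behaves likewise needs testing.

1. Add Listeria to clean milk before any preservation, at a level far above the qPCR detection limit. A late spike would escape the effects of storage, and a small one would make losses hard to measure. Use appropriate containment until inactivation.

2. Preserve and freeze this milk like the collection, so that the answer applies to real samples.

3. Pellet six portions, each equivalent to 1 mL of milk, at 16,000 × g. Resuspend each in 200 µL of PBS to replace the preservative.

4. Put three through the full HostZERO protocol, which lyses animal cells and digests exposed DNA. Skip that stage for the other three. Bead beat all six in a precooled mill for 3 minutes at 50 Hz. Using one kit isolates the effect of depletion.

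5. Process Listeria-free milk and blanks alongside them to establish the background.

6. Quantify Listeria and sheep copies by qPCR. Depletion passes if the Listeria-to-sheep ratio increases and Listeria remains well above background. Both matter, because a better ratio is useless with almost no target left. The test does not identify why any DNA disappears.

7. Confirm a pass by sequencing at realistic contamination levels. Include the controls, because working experience shows that kit DNA can create apparent gains in Pseudomonadaceae.

8. Choose the workflow. No target in either arm calls for troubleshooting storage, extraction and qPCR. A failure of depletion alone calls for total DNA or different preservation. Where detection improves, deplete the season's samples.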